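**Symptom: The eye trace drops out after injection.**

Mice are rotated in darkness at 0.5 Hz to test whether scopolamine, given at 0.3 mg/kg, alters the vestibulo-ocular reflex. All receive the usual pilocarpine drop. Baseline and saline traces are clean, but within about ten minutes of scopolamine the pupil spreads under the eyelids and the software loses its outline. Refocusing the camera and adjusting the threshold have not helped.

**Cause:** Pilocarpine contracts the iris sphincter through muscarinic receptors, which scopolamine blocks. Meanwhile, the adrenergic dilator keeps pulling the pupil open. Stronger pilocarpine or carbachol must still compete at those receptors and adds systemic risk. Waiting is impractical because dilation lasts at least an hour and a half.

**Remedy:** Keep the pilocarpine and add brimonidine 0.2%/timolol 0.5% (Combigan). Brimonidine is an alpha-2 agonist that cuts the release of noradrenaline onto the dilator.

1. Assign both drops to every session, including baselines and saline runs. Repeat those recorded with pilocarpine alone, or the change of drops will be confounded with scopolamine.
2. Pilot the schedule in darkness in scopolamine-treated mice. As an unvalidated first attempt, put 1–2 μL of brimonidine/timolol on the recorded eye when you inject.
3. Five minutes later, apply a similar volume of 1–2% pilocarpine. Wick off the surplus after each application.
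4. Record from about 15 minutes after the second drop, aiming to end within 90 minutes of injection. Settle on the lowest dose that keeps the trace intact throughout.
5. Log pupil diameter in each group and correct the calibration for it, because pupils may still differ.
6. Monitor alertness and temperature. Brimonidine sedation can lower gain, and timolol can slow the heart. Compare the combination with pilocarpine alone in saline-injected mice.
7. Calculate gain as eye amplitude divided by table amplitude. Compare groups at matching times, since retesting alone can cost about a tenth.

**What to expect:** Control gain should be roughly 0.5–0.9 over 0.2–1 Hz. Scopolamine itself can about halve it, so a small, clean response does not mean tracking has failed.

**Limits:** The advantage over pilocarpine alone is based on experience, without comparative pupil measurements, so confirm it in your pilot. Carbachol, higher doses, other antagonists and the separate ingredients remain untested.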